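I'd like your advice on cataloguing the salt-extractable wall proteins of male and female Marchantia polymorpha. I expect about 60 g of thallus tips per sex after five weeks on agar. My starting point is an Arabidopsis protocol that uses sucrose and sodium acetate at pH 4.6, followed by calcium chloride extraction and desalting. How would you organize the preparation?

Settle the grinding buffer first. These tips give very dark extracts, which neither DTT alone nor a 10DG column will fix. Having 10 mM TCEP, 20 mM DTT and PVPP present from the first grind yields light brown extracts suitable for your catalogue.

Spare several grams per grind to try that whole mixture, in duplicate, against DTT without TCEP. Use 1% PVPP and equal timing throughout, and readjust both buffers to pH 4.6. Extract with salt, then commit the remaining tips to the condition giving pale color, enough protein and sharp gel bands.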